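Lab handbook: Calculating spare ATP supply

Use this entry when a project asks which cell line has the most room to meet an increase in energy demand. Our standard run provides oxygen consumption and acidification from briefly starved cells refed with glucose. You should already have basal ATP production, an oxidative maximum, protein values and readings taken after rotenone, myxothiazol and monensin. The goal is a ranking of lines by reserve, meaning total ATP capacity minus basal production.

Acidification recorded after respiratory inhibitors and monensin can persist in cells that have no sugar to use. If all of it is counted as glycolysis, any excess passes straight into the reserve and may reorder the lines. Allow for roughly a sixth of the glucose signal when planning, but measure it, because that estimate has little evidence behind it and the source is unknown.

1. Run glutamine-only and pyruvate-only wells beside the glucose wells for every line, with the same starvation, drugs and timing. This is the essential step. Blanks contain no cells, and earlier readings can miss a signal that appears only after injection.
2. Remove the blank rate and divide by each medium's buffering power (mpH/pmol H⁺). This makes different media comparable as proton production.
3. Deduct respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. Under full inhibition this is zero, which is why the usual correction leaves the background intact.
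4. Convert at one ATP per proton and divide by protein, giving G with glucose and B without. Label B as apparent, because the conversion is fully validated only for glucose and assumes negligible growth.
5. Record G, B, B/G and G − B within each independent experiment, so that daily variation stays out of the difference.
6. Calculate reserve as G + oxidative maximum − basal production, then again with G − B. Leave basal production unchanged, because it was measured before the drugs.
7. Accept a ranking only where both versions agree. Subtraction is a sensitivity test, since the background may differ when glucose is present.
8. If you need an absolute reserve, compare lactate and proton release over the same period in glucose and glutamine wells. Surplus acid near B in glucose wells favors subtraction, while a match argues against it. Avoid pyruvate here, because it can form lactate without net acid.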